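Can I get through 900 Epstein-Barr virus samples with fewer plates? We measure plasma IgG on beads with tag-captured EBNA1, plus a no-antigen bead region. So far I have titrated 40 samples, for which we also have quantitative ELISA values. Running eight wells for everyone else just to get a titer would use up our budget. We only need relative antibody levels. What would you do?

One dilution may be enough, and it could even beat the fitted titer.

People tend to distrust a concentrated well because the curve has gone flat there. But flat does not mean that everybody has hit the same limit. In these assays one person's plateau can be hundreds or thousands of times another's. A single reading keeps that contrast, whereas EC50 judges each sample against its own maximum and erases it.

Put your 40 curves on the same axes, with no normalization, and see whether the tops fan out. If so, pick a dilution with nearly maximal signal and tight replicates, probably around 1/100, and score it as log(EBNA1 signal / no-antigen signal). For comparison, calculate EC50 and the area under each background-subtracted curve across matching log dilutions.

Now get Spearman correlations against your ELISA, and plot them too. Don't skip this, as the evidence behind the shortcut is narrow. If the single well matches the area's performance, use it for the rest, keeping a titrated positive pool on each plate. Dilute further if bright samples bunch together, and don't read twice the signal as twice the antibody.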